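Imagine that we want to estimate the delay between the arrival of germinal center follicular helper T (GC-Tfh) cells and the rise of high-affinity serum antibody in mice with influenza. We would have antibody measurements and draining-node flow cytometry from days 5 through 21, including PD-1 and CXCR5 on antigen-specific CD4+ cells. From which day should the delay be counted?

A cell lands in the high gate because of two surface proteins, and neither records its location. In influenza, cells get there by days 6–7, before GCs, while their Bcl6 is still intermediate. Counting from gate entry therefore inflates the delay.

To distinguish stages, stain for Bcl6. A population's mean fluorescence is the naive baseline, N, plus an induced amount. That amount is H − N for the high gate and I − N for the intermediate gate, so their relative induction is

R = (H − N) / (I − N).

Equal induction gives R near 1, meaning only intermediate Bcl6. Since I can change and R has no validated threshold, also follow raw H under matched gates and settings. It is far higher once GCs mature. Intensity cannot prove that a GC exists, so add GC B cell counts and GL7/IgD imaging.

Laboratories disagree about the early gap, so compare days 6–7 with day 14 yourself. If early Bcl6 is intermediate, start the clock when it has risen and GCs are present. If it is already at peak level, start when GCs appear. If the gate fills only with GCs, count from gate entry.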